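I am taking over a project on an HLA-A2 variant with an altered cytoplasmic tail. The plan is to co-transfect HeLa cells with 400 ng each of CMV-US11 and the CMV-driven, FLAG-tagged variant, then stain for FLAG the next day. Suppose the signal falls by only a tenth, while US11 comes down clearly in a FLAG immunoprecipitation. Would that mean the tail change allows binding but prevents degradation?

What catches my eye is that the substrate is under CMV too. In HeLa, MHC class I expressed that strongly can be bound by US11 and still remain largely stable, even when it is a sensitive substrate. The supposed result therefore fits an ordinary, degradable HLA-A2 as well as a resistant variant. The pull-down is fine as evidence of binding, but it says nothing about turnover.

I don't know whether surplus substrate swamps the disposal machinery or just outnumbers US11. Expressing less deals with either. The evidence is qualitative, so I will have to find the right dose myself.

I'll transfect 400, 80 and 20 ng of variant, each with and without 400 ng of US11, topping up to 800 ng with promoterless plasmid. Wild-type HLA-A2 gets the same series as my sensitive control. FLAG-CD99 will be the unrelated reference.

At each dose I'll calculate specific loss as 1 − (variant with US11 ÷ variant without) ÷ (CD99 with US11 ÷ CD99 without). I also need to see that individual transfected cells get dimmer in the wells without US11. Merely having fewer positive cells would not test anything.

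If loss climbs as the dose drops, expression was masking sensitivity. I'll then work at the lowest dose I can quantify reliably. Alternatively, I can move the substrate to the SFFV U3 promoter, leave US11 under CMV and measure at 20 hours, which gives clear HLA-A degradation in HeLa.

Next comes a 30-minute pulse with chases of 0 and 45 minutes, because a steady surface pool can conceal turnover of fresh protein. Before claiming that variant and wild type are equally sensitive, I'd also compare them at levels typical of infected cells, since excess US11 may blur a difference.

I'll write "resistant" only if loss stays weak, expression per cell has fallen, wild type is degraded and the chase shows no US11-dependent turnover. Until then, the variant stays unclassified.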